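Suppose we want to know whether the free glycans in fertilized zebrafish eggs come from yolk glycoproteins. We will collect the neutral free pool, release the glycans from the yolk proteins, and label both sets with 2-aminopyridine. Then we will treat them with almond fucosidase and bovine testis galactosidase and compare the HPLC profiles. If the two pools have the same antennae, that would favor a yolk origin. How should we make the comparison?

Get each peak's MS composition before comparing any digests, and flag hexoses beyond the core and one galactose per antenna. Free egg glycans thought to carry Galβ1-4Gal caps can withstand both enzymes, keeping their galactose and α1-3 fucose. How completely is unmeasured, and the protein-bound pool may or may not behave alike. Scoring unmoved peaks as negative could therefore invent a match or a difference. Accept absence only from digests proven on a capped, fucosylated standard, or from independent structural analysis. Until then, mark those peaks unresolved and leave them out of your argument about origin.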